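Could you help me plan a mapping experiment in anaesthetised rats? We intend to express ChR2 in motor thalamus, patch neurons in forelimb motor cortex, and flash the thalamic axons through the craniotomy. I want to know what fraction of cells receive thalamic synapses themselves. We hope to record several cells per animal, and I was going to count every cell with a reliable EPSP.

That count would probably include cells driven through spiking neighbours. In mouse motor cortex in vivo, topical TTX removes late EPSPs while early ones survive, possibly even without the 4-AP that slices require. Start from the mouse protocol and check it in your rats.

Deliver 2 ms, 20 mW pulses in a 400 µm spot, and time each EPSP from light onset to 10% of its peak. During each animal's last recording, put 1 mM TTX on the craniotomy, confirm that spikes are blocked, and stimulate again. Score survivors as connected.

In several cells, especially those that lost their EPSP, add 100 µM 4-AP with the TTX. If any response returns, calibrate with both drugs. If early EPSPs survive TTX alone and nothing returns, leave 4-AP out.

Now find the pre-drug latency that divides survivors from the rest. It is 5 ms in mouse anterior lateral motor cortex, but you need your own value. If the groups overlap, stay with pharmacology. If they separate, apply your cutoff to drug-free cells under identical light and report the fraction inferred to be connected.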